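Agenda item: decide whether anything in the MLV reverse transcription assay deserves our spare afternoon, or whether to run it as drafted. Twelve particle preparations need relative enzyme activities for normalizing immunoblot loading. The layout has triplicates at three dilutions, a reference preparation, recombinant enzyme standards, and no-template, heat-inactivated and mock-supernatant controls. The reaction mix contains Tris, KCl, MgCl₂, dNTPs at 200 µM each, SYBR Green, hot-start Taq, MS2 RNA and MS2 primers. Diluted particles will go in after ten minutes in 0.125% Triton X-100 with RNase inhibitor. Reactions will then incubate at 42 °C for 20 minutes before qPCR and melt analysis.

The SYBR signal counts amplifiable MS2 cDNA made during the 42 °C incubation. For that to represent relative enzyme activity, the particles must open, their reverse transcriptase must work in this mix, and the cDNA yield must track the amount added.

Ten minutes in 0.125% Triton is a reasonable lysis for an enveloped retrovirus, and the RNase inhibitor protects the template from common carried-over nucleases. The metal might give someone pause, since MLV reverse transcriptase is often assayed with manganese on synthetic homopolymers. But it copies ordinary RNA well with magnesium, as it does in routine cDNA synthesis, and magnesium also suits the Taq that follows. A manganese comparison would therefore solve no evident problem. The dNTP supply is ample, and twenty minutes at 42 °C is sufficient for a short qPCR target.

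Signal could arise without viral enzyme, through contaminating DNA, primer dimers, cellular activity or weak copying of RNA by Taq. The hot start restrains Taq during the incubation, the no-template and heat-inactivated controls expose reagent background, and the melt distinguishes most unintended products. Mock supernatant covers what the cells and medium contribute. Inhibition or saturation could distort the ratios between preparations, but three dilutions of each will show whether they respond in parallel with the standards. Recombinant enzyme need not have the same specific activity as virion enzyme, because you want relative values and have a particle reference.

The remaining step is from activity to gel loading. Equal activity means equal particle numbers only if the preparations package similarly active enzyme in similar amounts. That would matter for polymerase or processing mutants, but nothing here suggests them, and relative activity is the quantity you have chosen to normalize by.

An afternoon of piloting would mostly repeat what this layout already tells you about the real samples. Run the assay as drafted.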